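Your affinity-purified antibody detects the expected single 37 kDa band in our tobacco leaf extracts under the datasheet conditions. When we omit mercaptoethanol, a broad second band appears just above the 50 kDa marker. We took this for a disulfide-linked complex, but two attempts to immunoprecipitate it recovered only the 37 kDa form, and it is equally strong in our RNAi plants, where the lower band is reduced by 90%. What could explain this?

The upper band is most likely nonspecific detection of the Rubisco large subunit, which is very abundant and runs at about 53 kDa. A complex containing your protein should have weakened in the RNAi plants, and the immunoprecipitations point the same way. With some antibodies, Rubisco gives more background when reductant is omitted, so a band that disappears with mercaptoethanol need not be a disulfide-linked complex.

Check whether the band exactly overlays the major Ponceau band, then run nonreduced wild-type and RNAi extracts alongside a secondary-only blot. If it appears without primary, change or dilute the secondary. Otherwise, load less, dilute the primary further and block with 5% milk.

If it persists, deplete Rubisco, which also tests the band's identity, or preadsorb the antibody on a membrane strip carrying that region from a nonreduced RNAi extract. Count only bands that fall with RNAi as candidate complexes, and keep using reducing conditions for quantification.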